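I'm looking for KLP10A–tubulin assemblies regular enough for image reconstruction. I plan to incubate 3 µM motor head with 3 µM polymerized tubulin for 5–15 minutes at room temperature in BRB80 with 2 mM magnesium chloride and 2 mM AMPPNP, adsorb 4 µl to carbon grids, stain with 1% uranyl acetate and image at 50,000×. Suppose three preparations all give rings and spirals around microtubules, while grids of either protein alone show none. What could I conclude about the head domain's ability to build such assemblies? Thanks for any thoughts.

Uranyl acetate and drying can distort protein assemblies, and tubulin can curl into rings by itself, so the question is whether the structures depend on the head. Your tubulin-only grids undergo the same adsorption and staining and show none, while the head-only grids argue against motor aggregates. Rings and spirals that repeatedly encircle microtubules in three preparations would be very hard to explain as staining artifacts.

They also make biochemical sense. AMPPNP holds the head in an ATP-like state that binds and stabilizes curved tubulin, and an equimolar mixture supplies enough motor to decorate protofilaments as they peel away and wrap around the remaining microtubules. For reconstruction, select long, evenly wrapped stretches and look for sharp layer lines in their Fourier transforms.

You could conclude that the KLP10A head domain is sufficient to build rings and spirals with tubulin around microtubules in AMPPNP under these conditions, without the rest of the protein or any accessory factor.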